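A warming chamber is meant to hold a mouse at the temperature of a fever. Yet the setting that suits the common C57BL/6J strain overheats C58/J mice, although they are cooler at rest. Their restlessness may supply extra heat, but that is untested.

Computer models of membranes have a comparable problem. Stiffness is read from ripples shared by the membrane's two layers, and a patch large enough for a coarse model can be too small for a detailed one, whose layers share only longer ripples. Each setting silently describes the subject on which it was worked out.

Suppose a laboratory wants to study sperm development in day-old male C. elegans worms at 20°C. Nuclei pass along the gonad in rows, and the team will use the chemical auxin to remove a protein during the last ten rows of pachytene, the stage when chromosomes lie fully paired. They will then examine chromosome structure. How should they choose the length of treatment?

Turning distance into time takes a speed, and a ready-made one brings its origins along. The customary row per hour corresponds to the chamber setting or patch size. It averages movement from meiotic entry in hermaphrodites, whereas this job concerns one stage in males. If those nuclei are slower, part of the stage escapes treatment. If they are faster, earlier defects could be blamed on it.

Even in hermaphrodites, nuclei slow from about 1.2 rows per hour to 0.8 in mid-pachytene and 0.57 in late pachytene, stretching the later journey by half. Males need their own local measurement. Tag a histone with Dendra2, turn three rows red with 405 nm light at the intended starting point, and image again before the band leaves pachytene. Use at least five gonads per region, with biological replicates. Divide each stretch by its measured speed, then add the time needed to remove the protein.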